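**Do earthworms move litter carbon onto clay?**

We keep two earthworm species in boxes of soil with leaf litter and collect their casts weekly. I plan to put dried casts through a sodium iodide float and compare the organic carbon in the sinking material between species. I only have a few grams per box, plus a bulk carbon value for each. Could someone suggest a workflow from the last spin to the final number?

**Best answer:** Dry the sinking material unwashed and count the leftover salt as part of its mass. Rinsing seems tidier, but the float saturates the clay with sodium, and organic matter escapes once fresh water thins out the salt. For topsoils, think of a tenth of all the carbon going in three rinses. Carbon-rich samples tend to lose more, which could distort your species difference.

Start by having your NaI analysed to make sure that it brings no C or N. After the last spin, pipette off the liquid, tip the pellet and any transfer water into a tared dish, and dry at about 50 °C until the weight is steady. Note that weight, grind everything and keep it in a desiccator. Ask the analyst about trapping iodine. Casts often contain calcite, so acid-fumigate weighed subsamples in a hood if yours do.

Your number, in g C/kg cast, is the measured g C/kg × salty dry weight / initial dry cast weight. Add the floating pools and compare the total with bulk organic carbon.

I can't vouch for the size of the loss in casts, but rinsed and unrinsed portions of a pooled sample would tell you.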